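A hasty reader would dismiss a tumor suppressor-cell recording as "not a proton current" because it reverses at the wrong voltage. In these small immune cells, leak pulls the apparent reversal of tiny currents toward zero, so that test would probably fail many good recordings.

The same reader would dismiss prion bands that survive protease without shrinking. Yet protein dried on steel can do exactly that, possibly because the surface shields it. The mechanisms differ, but both judgments turn a usual feature into a necessary one and so undercount true cases.

**Practice question**

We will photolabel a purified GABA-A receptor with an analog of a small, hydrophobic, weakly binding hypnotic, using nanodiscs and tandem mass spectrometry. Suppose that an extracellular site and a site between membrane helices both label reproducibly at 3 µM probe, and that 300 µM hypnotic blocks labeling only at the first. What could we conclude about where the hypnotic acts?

**Match the parts**

| Field | Required feature | Possible false reject |
|---|---|---|
| Recording | Expected reversal | Tiny proton current |
| Blotting | Size shift | Steel-bound prion |
| Photolabeling | Protection | Site between helices |

Applying the requirement would credit everything to the extracellular site and could lose the pocket that matters.

**Answer**

The extracellular site gains priority, and the other is unresolved. A real site can keep its label against a 100-fold excess, possibly through stronger probe binding or double occupancy, although the evidence comes from one protein.

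Extend the titration to 10, 30 and 100 µM, favoring plateaus over straight lines regardless of peak height. Dock probe and hypnotic in the conformation the drug stabilizes, allowing the pocket to lie one or two helical turns from the adduct. Mutate supported linings and measure both baseline currents and drug response. Let those results revise the ranking, demoting even the protected site if the drug works without its domain.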